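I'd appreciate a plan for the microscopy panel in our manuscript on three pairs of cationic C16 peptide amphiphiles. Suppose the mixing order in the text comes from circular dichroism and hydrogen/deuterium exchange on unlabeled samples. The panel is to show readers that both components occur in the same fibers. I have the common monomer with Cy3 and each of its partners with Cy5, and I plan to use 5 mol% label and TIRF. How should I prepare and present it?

Your existing conjugates will do. Dye assignment becomes a problem when correlations between channels are used to rank mixing, because in these fibers the mean and distribution of the correlation depend on which monomer holds Cy3 and which holds Cy5. Your order comes from samples with no dye in them. The panel answers only the coarse question of whether monomers share fibers, and two-color imaging is well suited to that.

1. Combine each monomer with its conjugate so that 5 mol% is labeled. Keep Cy3 on the common monomer throughout.

2. Mix the two components before assembly, and let the fibers form fully by your usual procedure. Handle the three pairs side by side.

3. Deposit the fibers sparsely enough that individual ones can be followed. Crossings and bundles can put both colors in one place without their belonging to one fiber.

4. Do the ordinary checks for two-color imaging. Use single-color samples to look for bleed-through, and align the channels with multicolor beads.

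5. Record both channels in several fields for each pair, avoiding saturation. Note whether individual fibers carry both colors, carry only one, or contain large blocks.

6. Choose fields typical of what you see. Show each channel and the overlay, with a scale bar, and describe any contrast adjustment.

7. In the caption, give the dye on each monomer, its attachment site and the loading. Say that the images illustrate fiber sharing, and refer readers to the CD and exchange figures for the qualitative mixing order.

Nothing in that order depends on where the dyes sit, so a second set of conjugates is unnecessary for this panel. Go ahead and make it with the fixed assignment you planned.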